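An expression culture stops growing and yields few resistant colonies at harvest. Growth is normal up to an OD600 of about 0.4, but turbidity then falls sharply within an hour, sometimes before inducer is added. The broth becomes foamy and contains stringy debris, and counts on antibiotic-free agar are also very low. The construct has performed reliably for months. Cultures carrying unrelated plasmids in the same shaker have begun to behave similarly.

This is almost certainly bacteriophage contamination. Falling turbidity, foam and stringy DNA indicate lysis, and low counts on plain agar show that cells are dying rather than losing plasmid. Lysis before induction and spread to unrelated cultures argue strongly against product toxicity. Detergent residue or a bad shared batch of medium is a distant second, as either would usually impair growth from the start.

Stop using the shaker and warn its other users. Save a small sealed sample, then autoclave affected cultures in their flasks, without pouring or harvesting them, because aerosols spread phage. Discard the associated starters and any opened media, antibiotics and inducer.

To confirm it, pass the sample through a 0.22 µm filter, away from your culture area. Spot 5 to 10 µL of tenfold dilutions onto a soft agar lawn of clean host, with sterile medium as a control, and incubate at 37 °C overnight. Discrete plaques at high dilution confirm phage, whereas chemical inhibition simply fades with dilution. If there are no plaques, test fresh medium in new flasks.

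Meanwhile, clean the shaker, clamps, benches, pipettes and centrifuges. Use 1% Virkon or freshly diluted 10% household bleach where materials allow, leave it for at least ten minutes and rinse metal afterwards. Ethanol alone is unreliable, and T1-like phages survive drying. Empty and disinfect water baths too.

Restart from a stock frozen before the trouble began, or transform purified plasmid into unopened competent cells, ideally in another room. Keep master stocks closed until you have a clean area. Before committing a large prep, grow a small sacrificial culture of the sensitive host in the cleaned shaker.

If lysis returns, switch to a T1-resistant fhuA (tonA) version of your strain. This protects against T1 and T5 but not every phage, so spot your saved filtrate on the new host before relying on it.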